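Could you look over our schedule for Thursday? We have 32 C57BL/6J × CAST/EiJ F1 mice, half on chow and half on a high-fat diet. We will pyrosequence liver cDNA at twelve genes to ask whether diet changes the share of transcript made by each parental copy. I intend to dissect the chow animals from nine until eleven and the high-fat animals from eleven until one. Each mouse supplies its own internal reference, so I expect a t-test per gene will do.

Change the schedule, because it makes diet inseparable from time of day. Your internal reference cancels only influences that scale both copies equally, and alleles can respond differently to the clock or to time since feeding.

Dissect in pairs, one mouse per diet, tossing a coin for which goes first. Record each freezing time. For each gene, fit log2(CAST/B6) = diet + time, allowing a gentle curve, and report the time effect alongside the diet effect with and without adjustment. Under your original schedule, any difference would have to be reported as confounded and tested again in alternating order.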